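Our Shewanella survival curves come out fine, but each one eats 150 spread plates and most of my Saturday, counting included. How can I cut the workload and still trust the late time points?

Switch to drop plating for the early and middle points, and save spread plates for the late ones. That should bring you down to roughly 30 to 50 plates.

1. Make tenfold dilutions in a 96-well plate with a multichannel pipette, changing tips at each step.
2. Spot 10 µL of six dilutions in triplicate on one well-dried square plate.
3. Photograph while colonies are small, and count spots with about 3 to 30 whenever convenient.
4. Below about 3,000 CFU/mL, spread 100 µL undiluted in duplicate. Below about 300, filter 1 mL or more, or divide 1 mL among four plates.

Give late plates an extra day or two, since stressed survivors grow slowly, and report zeros as below the detection limit. On the first run, plate one early and one later sample both ways to confirm agreement.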